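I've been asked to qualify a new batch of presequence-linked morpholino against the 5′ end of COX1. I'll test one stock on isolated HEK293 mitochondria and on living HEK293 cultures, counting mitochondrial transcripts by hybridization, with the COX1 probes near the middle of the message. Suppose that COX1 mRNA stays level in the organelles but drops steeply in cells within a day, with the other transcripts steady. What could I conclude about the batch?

The obvious worry is that the morpholino hides the RNA from my probes, but they bind hundreds of nucleotides away.

I'm really using a stripped-down preparation to define what should happen in a whole cell. It can show what an inhibitor does directly, yet miss what a living system subsequently does with the inhibited molecule. A message left unread might persist in one setting and disappear in the other, with nothing wrong in either.

So the isolated mitochondria would be my false standard. Silencing there leaves mRNA levels unchanged, whereas in cultured human cells a COX1 blocker can lower its target rapidly and strongly, despite being non-cleaving. If I called the mismatch toxicity or contamination, I might throw away a good batch.

I shouldn't overexplain it, either. Impaired translation is only the proposed cause, and other labs' results with ribosome inhibitors go in different directions. To claim degradation I'd need half-lives.

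The pattern would therefore be compatible with a working batch, but I have to check it here. I'll label new mitochondrial proteins in both preparations, using emetine for the cells, where COX1 synthesis should drop within three hours. I'll measure mitochondrial DNA, and add a morpholino binding about 200 nucleotides in, which should spare synthesis and RNA alike. If the block is selective, the DNA is steady and the internal control does neither thing, I'll pass the batch and record the RNA loss as part of these cells' response.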